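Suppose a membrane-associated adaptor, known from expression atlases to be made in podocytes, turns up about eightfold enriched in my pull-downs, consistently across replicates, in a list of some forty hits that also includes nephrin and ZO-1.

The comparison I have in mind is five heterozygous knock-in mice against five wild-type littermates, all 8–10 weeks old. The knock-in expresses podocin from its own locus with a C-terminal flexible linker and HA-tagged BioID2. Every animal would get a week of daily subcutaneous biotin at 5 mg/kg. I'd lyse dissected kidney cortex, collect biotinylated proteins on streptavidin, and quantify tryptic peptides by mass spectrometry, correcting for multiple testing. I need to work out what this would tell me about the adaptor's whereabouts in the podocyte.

I start with what gets measured. BioID2 labels accessible lysines within roughly 10 nm, and podocin's locus restricts it to podocytes. Wild-type littermates given the same biotin account for endogenous biotinylated proteins and bead binders, so a consistent eightfold enrichment points to real labelling in those cells.

Could the linker and ligase keep podocin from reaching the slit diaphragm? Its C-terminal region matters for trafficking, and the normal allele could keep the mice healthy despite a misplaced fusion. But to overturn my reading, misplaced protein would have to supply most of the adaptor's labelling. Native expression limits overload, and recovering both nephrin and ZO-1 in a short list argues that the fusion reaches the junction. Nephrin alone could be met in transit, but ZO-1 is harder to explain that way. HA staining alongside nephrin would readily confirm this.

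I also wonder whether a week of labelling simply catches abundant podocyte proteins, since my control has no ligase. Some bystanders are likely, but indiscriminate labelling should give a much longer list dominated by housekeeping proteins. Forty hits including the expected neighbours look selective.

I would conclude that some of the adaptor comes close to podocin in vivo, most likely at or near the cytoplasmic face of the slit diaphragm in the foot processes. That doesn't establish direct binding or exclusive residence there, and eightfold says nothing about the fraction located there. I'd go ahead, then refine the position by super-resolution or immunogold staining of the adaptor.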